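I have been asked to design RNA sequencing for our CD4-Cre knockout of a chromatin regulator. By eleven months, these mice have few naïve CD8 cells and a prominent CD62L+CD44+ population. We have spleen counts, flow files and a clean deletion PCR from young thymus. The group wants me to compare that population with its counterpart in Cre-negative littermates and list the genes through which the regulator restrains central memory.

CD4-Cre misses a few thymocytes, and when mutant cells dwindle, those few can multiply into the empty space and turn CD44-high. Less than 1% at the start can become nearly a whole subset. I could end up sequencing undeleted cells and calling their response to lymphopenia a list of targets. Our thymus PCR cannot exclude that.

Before making libraries, I will sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from young and old mice and run genomic PCR for the floxed and deleted alleles. I need CD4 cells too, since either lineage can refill.

Where both bands appear, I will measure the floxed exon by qPCR against an unaffected locus and Cre-negative floxed cells. The retained allele fraction is r = 2^(−ΔΔCt). With our two floxed alleles, between r and min(2r, 1) of the cells have an intact copy.

If the population retains the gene, it shows that mutants fail to persist or compete and tells me nothing about their becoming memory cells. I would then sequence young naïve cells with verified deletion. If it is fully deleted, the requested comparison can proceed.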